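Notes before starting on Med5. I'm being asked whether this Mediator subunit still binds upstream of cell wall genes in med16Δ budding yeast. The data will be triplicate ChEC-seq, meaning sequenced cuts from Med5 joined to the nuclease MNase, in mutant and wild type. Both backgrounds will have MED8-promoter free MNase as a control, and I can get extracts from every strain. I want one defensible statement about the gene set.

My denominator needs attention. Losing Med16 raises this control's signal in budding yeast, so fusion/control will undersell mutant binding by however much of the rise Med5-MNase doesn't share. That share is an open question.

I'll start by comparing the controls, in counts per million, over my upstream windows. I also need a western blot, since the deletion changes the abundance of some fusions. If Med5-MNase is one of them, I'll try rapidly depleting Med16 and confirm that fusion and control then hold still. If neither differs, I can simply divide.

A shift in the control alone calls for a second score. After averaging concordant replicates, I'll sum the 500 bp upstream of each transcription start (U) and the 500 bp centered on each transcription end (T), then take log2(U/T) for fusion and control separately. This assumes Med5 avoids gene ends and the deletion doesn't selectively alter their accessibility. I need low, matching control ratios and a clearly higher wild-type fusion ratio.

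I'll compare genotypes over the predefined cell wall set with a Wilcoxon rank-sum test. A change goes in my report if both scores show it. If they conflict or U/T is unsuitable, I'll run chromatin immunoprecipitation.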